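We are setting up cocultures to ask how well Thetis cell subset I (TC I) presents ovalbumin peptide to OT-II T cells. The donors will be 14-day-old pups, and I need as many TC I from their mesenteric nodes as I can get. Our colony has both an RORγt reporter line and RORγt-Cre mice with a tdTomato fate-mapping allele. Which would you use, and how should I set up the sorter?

Use the reporter line, but do not let either colour decide what counts as TC I. Their RORγt expression is so low that a reporter-positive sort forfeits something approaching half your cells. Although tdTomato is a permanent label, most reporter-negative TC I never acquire it.

Build the sort tree from viable CD45+ singlets. Discard anything Siglec-F-high or stained for CD19, B220, TCRβ, TCRγδ, NK1.1, Ly6C or CD88, and continue through CXCR6−, MHCII-high and finally NCAM1+. That whole last gate is your TC I population. Draw its edge carefully from a control lacking only the NCAM1 antibody, because stray conventional dendritic cells could drive OT-II responses by themselves. Do not require CD11c, which varies on TC I.

Before collecting, compare the gated cells with those from a nonreporter mouse. Expect half or slightly more to fluoresce. If virtually all do, look for an RORγt condition higher in the tree.

Set aside some reporter-negative cells for AIRE staining or, better, sequencing. If you later try older donors, check their identity again, since the gate has support only at about two weeks in these nodes.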